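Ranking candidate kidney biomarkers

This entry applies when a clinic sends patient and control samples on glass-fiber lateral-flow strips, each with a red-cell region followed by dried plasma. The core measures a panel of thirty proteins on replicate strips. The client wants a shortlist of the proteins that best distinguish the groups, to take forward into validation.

Cutting beside the red cells is customary, but that band can nearly double recovery and distort group differences.

1. Check consecutive 5 mm sections on spare strips, because these distances are not established for every device.
2. Discard the first 5 mm of plasma and extract the whole 5 to 20 mm piece. Fixed placement averages the remaining gentle decline consistently.
3. If proteins shift together between replicates, multiply responses by (mean total protein across strips / this strip's total protein) to remove the offset.
4. Rank candidates using raw values too, since normalization erases real total-protein differences.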